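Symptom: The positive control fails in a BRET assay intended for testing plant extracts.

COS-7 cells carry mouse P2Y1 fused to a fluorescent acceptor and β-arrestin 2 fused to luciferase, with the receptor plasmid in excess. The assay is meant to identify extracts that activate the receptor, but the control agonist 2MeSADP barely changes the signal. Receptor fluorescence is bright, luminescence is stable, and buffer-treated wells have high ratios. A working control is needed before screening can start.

Most people first add more agonist or transfect more receptor. Neither helps if constitutive activity is responsible. Every increase in expression supplies more spontaneously active receptors, which bind arrestin in untreated cells until little remains for an agonist to recruit. Test for this by reducing receptor expression drastically.

1. Prepare six-well transfections with 100 ng of arrestin plasmid and 1,000, 300, 100, 30, 10, 3 or 1 ng of receptor plasmid. Make up the difference with empty vector, and include arrestin alone. These are screening amounts rather than established optima. Keep the lowest ones, since a short series can miss the responsive range entirely.

2. Split each transfection among vehicle, 10 µM 2MeSADP and 1–10 µM MRS2500, and read at 15 minutes. MRS2500 is the preferred inverse agonist because it is roughly a hundred times more potent than MRS2179.

3. Calculate BRET = acceptor emission / donor emission, net basal BRET = vehicle ratio − donor-only ratio, and ΔBRET = ligand ratio − vehicle ratio.

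4. Read the three conditions together. High basal BRET with little agonist effect and a clearly negative MRS2500 response means that expression is too high. Screen for activators at the level giving the greatest consistent positive ΔBRET. Reserve high expression for finding inverse agonists.

5. Verify that donor output is similar throughout and that less receptor gives less basal BRET. A specific baseline levels off as the acceptor-to-donor expression ratio increases, whereas free acceptor produces a weak, linear signal.

6. Check for released agonist by remeasuring the baseline with 0.2 U/mL apyrase. Expect basal P2Y1 recruitment to persist, although persistence does not entirely rule out nucleotides acting locally.

This behavior is documented for tagged P2Y1 in one cell line, HEK293T, so let the titration establish whether it applies here. If the response is flat and net basal BRET proves low, investigate other causes.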